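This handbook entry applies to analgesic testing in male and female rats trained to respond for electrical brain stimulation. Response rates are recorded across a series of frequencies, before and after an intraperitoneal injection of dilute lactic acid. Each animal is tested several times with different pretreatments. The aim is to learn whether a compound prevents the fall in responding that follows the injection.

Set the acid concentration separately for each sex, matching its effect on behavior, even if baselines look identical. One strong concentration can do lasting harm to females, while one mild concentration challenges males less and can make a weak analgesic look male-specific.

1. Fit sigmoid curves to obtain maximal rate (Rmax) and the frequency supporting half that rate (EF50). Require both to remain within 15% of their means for five sessions, so that recovery has a reference.
2. Try ascending concentrations at 1 ml/kg in a few animals of each sex. In young Fischer 344 rats, anticipate about 1.8% for females and 5.4% for males. Avoid 5.4% in females, because a single injection can almost stop responding, with recovery still incomplete two weeks later.
3. Compute Rmax before minus Rmax after injection, and log EF50 after minus log EF50 before. Positive values mean depression. Inspect both, since females may lose Rmax with no EF50 shift.
4. Adopt concentrations that lower Rmax partially and about equally, giving the drug a comparable deficit to reverse. This does not establish equal pain or inflammation.
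5. Verify return to the original baseline before every retest, because within-session differences conceal persistent depression.
6. Counterbalance treatments to spread order effects. To demonstrate reversibility, include ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid. It should mainly restore Rmax.
7. Analyze each sex alone, since sex and concentration are confounded. State the concentration beside each result, as a drug can overcome mild acid yet fail against stronger acid.

These values come from one laboratory and strain, and findings elsewhere are mixed, so verify them in step 2. The prolonged depression is sparsely documented, and its cause and duration are unknown. Recalibrate for any new strain, age, or behavior. To study acid sensitivity itself, give both sexes identical, tolerable concentrations.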